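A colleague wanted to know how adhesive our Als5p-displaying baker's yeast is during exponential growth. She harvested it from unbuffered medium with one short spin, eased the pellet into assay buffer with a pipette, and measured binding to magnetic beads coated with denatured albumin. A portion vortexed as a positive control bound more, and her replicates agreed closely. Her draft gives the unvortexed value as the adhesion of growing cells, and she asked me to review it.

Every sample, including the unvortexed one, has been through a pellet. That matters because Als5p responds to force, probably by exposing amyloid-forming segments that gather it into high-avidity patches. A single spin with gentle resuspension can lift initial binding by roughly 70 percent. The positive control offers no reassurance, since partly activated cells still respond to vortexing, and close replicates show only that the handling was consistent.

I would repeat the measurement as follows.

1. Regrow the strain in medium that can also serve for the assay, such as synthetic medium with 50 mM MES at pH 5.5. This is the essential change, because it removes the need to harvest.
2. Check density on a separate aliquot and throw it away. Dilute gently with matching medium if needed.
3. Swirl just enough to suspend the cells, and slowly pipette 1 mL into each tube.
4. Leave one set untouched (U). Spin a second at 3,200 × g for three minutes and resuspend it in the same medium (S). Treat a third likewise, then vortex it for one minute at 2,500 rpm (V). Use triplicates from at least two cultures.
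5. Add about one bead per ten cells. Shake at 170 rpm for a fixed time of at most ten minutes, because the assay itself activates cells within about fifteen.
6. Collect the beads magnetically, wash once gently, and release the cells in 1 M NaOH for twenty minutes. Remove the beads and convert OD600 to cell number with our own calibration. The count includes cells stuck to other cells.

The draft should report U, with S/U as the harvesting artifact and V/U as total inducibility. The expected size rests on one strain and spin setting, so hers may differ. Slower spins and recovery periods are unproven remedies. If she needs the separate buffer, she should first perform the transfer with the culture's own medium and show that binding matches U.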